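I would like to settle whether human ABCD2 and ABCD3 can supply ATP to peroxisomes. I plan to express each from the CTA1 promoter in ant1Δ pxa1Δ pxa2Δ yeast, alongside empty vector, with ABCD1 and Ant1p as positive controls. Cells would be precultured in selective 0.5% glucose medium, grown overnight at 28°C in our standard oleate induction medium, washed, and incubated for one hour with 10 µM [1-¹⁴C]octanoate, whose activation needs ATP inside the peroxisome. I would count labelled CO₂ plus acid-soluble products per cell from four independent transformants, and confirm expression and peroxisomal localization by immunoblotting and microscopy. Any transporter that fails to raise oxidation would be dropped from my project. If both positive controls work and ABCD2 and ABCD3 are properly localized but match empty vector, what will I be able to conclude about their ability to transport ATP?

Your readout depends on how much ATP is left for activating octanoate, and these transporters could affect spending as well as supply. The cells will have spent the night in oleate. Washing removes what is outside, but oleate stored in lipid droplets can keep returning as oleoyl-CoA during the assay.

In the empty vector strain, that oleoyl-CoA has little access to peroxisomes because Pxa1p and Pxa2p are gone. Adding ABCD2 or ABCD3 is likely to reopen the route. To the extent that the CoA is cleaved off during import, the fatty acid must be reactivated inside, drawing on the same scarce ATP that Faa2p needs for octanoate. It would also compete for CoA and the oxidation enzymes, and its products are unlabelled, so you would never count them. Oleoyl-CoA might even compete with ATP for passage. A transporter could therefore deliver ATP and still match empty vector.

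Your positive controls don't exclude this. Ant1p imports no fatty acid, and ABCD1 has different substrate preferences, so its balance of supply and spending may be more favourable. They do show that the strain and the downstream pathway work, while counting both CO₂ and soluble products covers a shift in where the label ends up. Blots and microscopy exclude absent or misplaced protein, although they cannot show that it is active.

You could conclude only that ABCD2 and ABCD3 give no net rescue of octanoate oxidation in oleate-induced yeast. I am sure of that limit, though much less sure that the masking would be large enough to hide real transport.

So I would make the deciding comparison in cells derepressed without fatty acid, for example in glycerol, where the CTA1 promoter should still be active. Expression and oxidation capacity will be lower, so first check that ABCD1 and Ant1p still separate clearly from empty vector. If the candidates are expressed and remain negative there, setting them aside would be reasonable, but don't drop them on the oleate result.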